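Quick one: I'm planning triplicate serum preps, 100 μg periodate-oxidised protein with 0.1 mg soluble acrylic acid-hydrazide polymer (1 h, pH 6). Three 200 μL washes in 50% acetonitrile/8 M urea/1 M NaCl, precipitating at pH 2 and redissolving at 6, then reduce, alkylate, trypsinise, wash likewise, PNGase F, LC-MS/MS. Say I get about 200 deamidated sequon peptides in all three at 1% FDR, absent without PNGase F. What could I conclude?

I start with what the instrument sees, which is a peptide 0.984 Da heavier at an asparagine. PNGase F produces that shift when it removes a glycan, but so does spontaneous deamidation. If these peptides had never been glycosylated, though, I would expect them to appear equally in an identically incubated sample without enzyme. Their absence there, together with the sequon and their recovery in all three preparations, leaves little room for that explanation.

Next I wonder about albumin and other abundant unglycosylated proteins, which could stick to the polymer or come down with it at pH 2. Some carryover is likely. However, urea, salt and acetonitrile weaken the relevant interactions, redissolving releases trapped material, and a second round of washes follows digestion. If each wash left roughly a tenth behind, six would remove nearly all the free material, leaving mainly a small, sticky residue. Could that imitate the result? It would give mostly ordinary peptides, present with or without PNGase F. Could it hide the result? It could suppress ionisation and take up sequencing time, but that would cost me weak glycopeptides without creating false ones. With 200 recovered every time, masking evidently hasn't overwhelmed the experiment.

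I would conclude that the method reproducibly captures and identifies about 200 formerly N-glycosylated peptides from this serum, and that their localised sequon deamidations mark real glycosylation sites, allowing for the odd misidentification at 1% FDR. I would collapse overlapping peptides before quoting numbers of sites or proteins, and expect the list to favour abundant serum glycoproteins. I would not infer glycan structures or site occupancy, or treat a missing site as unglycosylated.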